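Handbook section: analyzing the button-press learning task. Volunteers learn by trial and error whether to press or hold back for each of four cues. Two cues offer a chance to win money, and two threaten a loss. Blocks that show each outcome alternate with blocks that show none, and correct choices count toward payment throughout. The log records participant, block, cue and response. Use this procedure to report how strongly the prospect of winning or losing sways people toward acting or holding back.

1. **Keep the block types apart, and predict more Pavlovian bias without feedback.** Hidden outcomes do not give a neutral view of learning. The measured bias can be roughly 40% larger even while accuracy improves, so a pooled score is not comparable with one from a feedback-only task.

2. **Score each participant in each block.** Using accuracies, bias = (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). This captures the tendency to press for gains and hold back under threat.

3. **Fit a mixed model:** accuracy ~ action × valence × block type × centered block number. Code nogo, avoid and no-feedback as +0.5 and their counterparts as −0.5. A positive action × valence × block type term means more bias without feedback. Keep its participant random slope if estimable, because dropping it can overstate precision.

4. **Examine time.** No-feedback blocks that follow feedback blocks fall later on average, and practice need not shrink bias. Estimate the trend, and compare each with its neighbors to catch nonlinear learning.

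5. **Report all four condition changes before interpreting anything.** Add overall accuracy and go minus nogo accuracy. Expect pressing to fall mainly for loss cues, which harms go-to-avoid and helps nogo-to-avoid. Both changes raise the score.

6. **Refit single trials with logistic regression.** If go-to-win stays near ceiling, a general reluctance to press can enlarge the interaction on the percentage scale.

7. **Leave the cause open until it is tested.** Lower perceived control and greater caution could each produce the pattern. Compare models in which go bias, Pavlovian weight or both vary by block type, and measure or manipulate perceived control.

The expected size rests on thin evidence, so check it against your own estimate from step 3. It may not hold in clinical groups, prolonged extinction or blocks without incentives.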